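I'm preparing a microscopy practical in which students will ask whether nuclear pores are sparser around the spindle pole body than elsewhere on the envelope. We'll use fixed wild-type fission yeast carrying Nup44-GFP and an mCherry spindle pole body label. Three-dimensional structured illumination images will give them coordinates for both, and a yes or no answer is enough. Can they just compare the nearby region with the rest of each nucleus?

Yes, they can. The choice of nucleoporin becomes a hazard when you compare counts between differently tagged strains, whose baselines differ reproducibly. Your students will compare regions within the same wild-type nucleus and ask only whether depletion exists. Markers from every pore subcomplex show that depletion, so they need no count baseline or calibration strain.

Have them align the colour channels, locate the spindle pole body and detect pores with one set of parameters. Choose a radius for the nearby region before they look at the counts. For each nucleus, they should divide the pores inside that region by its envelope area, then do the same for the remaining surface. They can compare those paired densities across many nuclei, since a single small patch could be empty by chance.

Depletion looks weaker with Nup37 and Nup97, so the marker would deserve more thought if the exercise concerned its magnitude. For the question you are setting, use your existing strain and run the practical as planned.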